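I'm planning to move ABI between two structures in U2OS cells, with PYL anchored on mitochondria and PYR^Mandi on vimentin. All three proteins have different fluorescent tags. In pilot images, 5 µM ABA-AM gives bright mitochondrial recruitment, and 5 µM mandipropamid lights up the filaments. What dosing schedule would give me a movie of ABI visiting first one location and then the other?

Lower the ABA-AM first. At 5 µM it can also weakly activate PYR^Mandi, putting some ABI on vimentin prematurely despite competing PYL. Mandipropamid has no detectable reciprocal effect.

Try 200 nM ABA-AM for ten minutes, which should keep stray binding under about a tenth. Release ABI with 20 µM of the antagonist PANMe, then add 200 nM mandipropamid. Measure colocalization with both structures before and after each addition, because bright mitochondria can distract from faint filaments. These doses have only limited support from COS-7 cells, so reduce ABA-AM further if vimentin recruits early.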